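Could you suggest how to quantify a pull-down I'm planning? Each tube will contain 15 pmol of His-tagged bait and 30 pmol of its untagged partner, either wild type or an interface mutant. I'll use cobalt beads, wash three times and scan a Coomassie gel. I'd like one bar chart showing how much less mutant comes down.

Both bands represent whatever survives capture and washing, so the partner can influence either. With His-YfdR on cobalt, wild-type DnaA raises bait recovery and weakly binding F46A doesn't, which makes prey-to-bait ratios narrow their difference.

Your pair may behave differently, so include bait alone and compare its recovery with both mixtures in triplicate. Also run each partner without bait, calibrate the bands against standards, and subtract that background. Unless bait recovery is clearly unaffected by either partner, chart the subtracted amounts without dividing, and show recovered bait underneath.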